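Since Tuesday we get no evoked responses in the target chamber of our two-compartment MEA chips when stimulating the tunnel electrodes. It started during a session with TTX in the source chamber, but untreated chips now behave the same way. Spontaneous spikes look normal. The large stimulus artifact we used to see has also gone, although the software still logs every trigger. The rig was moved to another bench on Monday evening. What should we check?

Most likely the stimulus is no longer reaching the electrodes, because something was left unplugged or worked loose after the move. TTX doesn't remove an artifact, and the trigger log only shows that the software sent a command.

Check that the stimulator and any isolator are powered, charged and have their outputs enabled. Then reseat the trigger cable, the output lead to the headstage and the stimulus return, making sure each is in the right socket. If those look fine, compare your settings with a file from last week, since a restart can reset the amplitude, units, electrode selection or output device.

The quickest way to locate the fault is with an oscilloscope across a roughly 10 kΩ resistor on the stimulator output. If there is no pulse, try triggering manually. A pulse then points to the trigger line or software, while continued silence points to power, settings or the stimulator itself. If the output is good, repeat at the headstage end and replace the cable if the pulse disappears. For an integrated stimulator, use the manufacturer's test chip, and ask them about repair if that fails.

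Once the artifact is back, confirm responses on an untreated chip at your usual amplitude. Undo any increases made while troubleshooting before reconnecting, as they could damage electrodes and axons.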